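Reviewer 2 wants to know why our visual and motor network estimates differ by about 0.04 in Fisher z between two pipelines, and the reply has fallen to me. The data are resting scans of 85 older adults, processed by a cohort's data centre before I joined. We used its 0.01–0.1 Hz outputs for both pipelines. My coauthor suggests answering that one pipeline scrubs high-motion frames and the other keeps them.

Scrubbing is possible, but that answer assumes both outputs were band-passed, and I have only filenames as evidence. ABIDE's NIAK files carry a "filtered" label while matching the unfiltered ones exactly. Our release needs its own check, especially as a gap of a few hundredths is small enough for an omitted filter to matter.

I'll request both variants from each pipeline, with identical participants and parcellation, and take the largest absolute difference between variants for everyone. Any zero tells me the switch changed nothing. Spectra, scaled by the repetition time, will then show which files have lost their power above 0.1 Hz. Loss below 0.01 Hz could just be drift correction.

If filtering differs, I'll run a single band-pass over both unfiltered sets and recalculate each participant's network gaps in arctanh(r). The reply will state how much of our 0.04 disappears and how much survives. If filtering already matches, I'll move directly to toggling scrubbing alone. Until that rerun exists, I can only call scrubbing an untested explanation.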